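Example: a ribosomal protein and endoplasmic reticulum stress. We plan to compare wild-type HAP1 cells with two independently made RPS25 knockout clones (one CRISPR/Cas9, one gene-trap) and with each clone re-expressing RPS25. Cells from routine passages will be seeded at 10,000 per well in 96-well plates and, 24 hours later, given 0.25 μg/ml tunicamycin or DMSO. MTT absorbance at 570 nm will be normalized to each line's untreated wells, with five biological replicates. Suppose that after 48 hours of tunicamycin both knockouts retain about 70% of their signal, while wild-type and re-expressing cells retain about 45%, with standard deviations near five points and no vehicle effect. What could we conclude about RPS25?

Living cells reduce MTT to purple formazan, so absorbance reflects their number and metabolic activity. Normalizing to each line's untreated wells gives the fraction retained under tunicamycin, which stresses the endoplasmic reticulum by blocking N-linked glycosylation. The knockouts lose about 30% of their signal and the other lines about 55%, a gap of roughly five standard deviations.

HAP1 cells readily become diploid, and clones can gain or lose chromosomes, so could karyotype explain the resistance? Both independently made clones would need to have acquired changes with the same effect, and that effect would then have to disappear in both when RPS25 was restored. Each re-expressing line inherits its knockout parent's chromosomes, however, so resistance caused by aneuploidy should persist. The return to 45% in both makes that explanation very unlikely.

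We could conclude that RPS25 contributes to tunicamycin sensitivity in HAP1 cells. Its loss makes them partly resistant to 0.25 μg/ml over 48 hours, as measured by MTT, and restoring it brings back the wild-type response.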